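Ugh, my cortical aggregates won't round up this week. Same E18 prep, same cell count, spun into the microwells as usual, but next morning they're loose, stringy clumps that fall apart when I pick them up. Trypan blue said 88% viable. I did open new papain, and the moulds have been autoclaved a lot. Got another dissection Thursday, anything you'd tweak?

My best bet is the new papain. Stringy clumps suggest DNA from damaged cells, and overdigestion can also strip the adhesion proteins needed for compaction. Trypan blue misses both, since lysed cells aren't counted and stripped ones still exclude dye.

For Thursday, I'd do the following:

1. Match the papain by activity, since lots differ. About 20 U/mL for 15 to 20 minutes at 37°C is a reasonable start. Check whether it needs cysteine activation, because weak enzyme forces damaging trituration.
2. Include fresh DNase I at about 100 U/mL, with magnesium present during trituration.
3. Stop digestion with ovomucoid inhibitor, triturate gently, and wash well. Spinning through 4% BSA helps remove debris.
4. Cast wells from a fresh mould if you can. Repeated autoclaving can distort the tips, although that explains misshapen aggregates better than stringiness.

To separate the causes, split the tissue between your usual digestion and one about a third shorter, with DNase in both, then seed each into wells from old and fresh moulds. Include the old papain if any remains. If everything recovers, free DNA was probably the culprit.

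Give loose aggregates 48 hours before lifting them with a wide-bore tip. If none compact, try another papain lot and fresh medium and supplement.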